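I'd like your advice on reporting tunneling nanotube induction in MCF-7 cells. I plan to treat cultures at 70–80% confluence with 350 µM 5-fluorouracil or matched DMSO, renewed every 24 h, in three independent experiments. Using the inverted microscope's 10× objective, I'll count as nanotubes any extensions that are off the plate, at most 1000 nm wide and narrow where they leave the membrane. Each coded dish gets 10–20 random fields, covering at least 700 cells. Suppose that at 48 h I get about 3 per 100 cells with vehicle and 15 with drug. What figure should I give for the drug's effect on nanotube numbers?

A 10× objective resolves only about a micrometre, so your width cutoff is approximate, and I wonder whether filopodia could slip in. To create this effect, though, they would have to supply most of the 12 extra structures per 100 cells. Filopodia are usually short and barely visible at that magnification, and those lying on the plate fail your criteria. Coded dishes also keep borderline calls even-handed. An occasional misidentification is unlikely to explain a gap that large.

I would report a roughly fivefold increase in morphologically defined nanotubes per cell at 48 h, from 3 to 15 per 100 cells, with the spread across your three independent experiments.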